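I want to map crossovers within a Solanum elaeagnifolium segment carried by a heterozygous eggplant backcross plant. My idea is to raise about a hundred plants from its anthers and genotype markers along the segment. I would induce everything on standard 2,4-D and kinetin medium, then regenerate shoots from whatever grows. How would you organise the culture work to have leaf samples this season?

Your donor comes from a cross in which some lines give only slow callus on standard medium, but embryos within about a month on another. Pilot both, dividing each bud's anthers at the vacuolate microspore stage (5.5–6 mm). The alternative is 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Count embryos and callus separately after one and two months, verifying microspore origin with flow cytometry and markers. Raise your mapping population on the alternative if it yields more microspore-derived embryos, and otherwise stay with the standard.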